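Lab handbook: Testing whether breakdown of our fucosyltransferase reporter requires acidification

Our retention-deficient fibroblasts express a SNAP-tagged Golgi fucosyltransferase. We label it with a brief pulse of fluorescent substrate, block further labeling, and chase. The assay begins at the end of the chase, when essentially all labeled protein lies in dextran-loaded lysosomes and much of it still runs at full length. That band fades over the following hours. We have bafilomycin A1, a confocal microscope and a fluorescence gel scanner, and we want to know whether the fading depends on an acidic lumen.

Use an ordinary bafilomycin chase. The drug causes trouble when it is used to find the destination of protein that has yet to leave the Golgi, because prolonged exposure can apparently hold the protein there. That question calls for lysosomes isolated without it. Here, the labeled molecules have finished their journey before dosing, so there is no delivery left to block.

1. Image one dish and harvest another at the end of the chase. These record the starting location and amount for the day's run.

2. Give matched dishes either 100 nM bafilomycin A1 or an equal volume of DMSO. Keep the labeling block in place so that newly made reporter, which might collect in the Golgi, stays invisible.

3. Test a spare dish from each condition with an acid-sensitive lysosomal dye in a separate color. Loss of staining confirms that the drug has worked.

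4. Harvest both conditions at several times spanning the normal decay, and check viability. Dying or detached cells would mimic protein loss.

5. Run equal amounts of whole-cell lysate, include an unlabeled sample, and scan the gel for fluorescence. The unlabeled lane identifies background bands. Do not substitute an antibody blot, which would also count reporter made after the pulse.

6. Normalize each full-length band to total protein in its lane, then divide by the normalized starting value. This gives the fraction remaining while correcting for uneven loading.

7. Plot that fraction against time, and repeat with independent cultures to establish whether any difference is reproducible.

If the band persists longer with bafilomycin, conclude that breakdown of this lysosomal pool depends on acidification. No organelle isolation is needed for that conclusion.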